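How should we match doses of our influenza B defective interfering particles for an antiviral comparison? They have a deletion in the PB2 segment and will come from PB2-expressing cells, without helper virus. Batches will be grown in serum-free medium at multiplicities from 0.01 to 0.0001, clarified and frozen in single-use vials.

Best answer: Your particles can multiply without the component you want them for. Whenever an easy measurement demands less than the final job, it counts failures as successes. Pancreatic progenitors made from stem cells, for instance, can carry both standard identity markers yet yield few insulin-making cells.

Your easy measurement would be a titer, and matching on it could leave you underdosing some batches. Because the cells provide PB2, the deleted segment is dispensable, and neither plaques nor hemagglutination need track it. With influenza A, very low production multiplicity can give normal titers but much less interfering RNA and over tenfold weaker suppression, probably because particles lacking the segment multiply.

For influenza B this is only a suspicion, so check it. Run RT-qPCR across the deletion junction on released particles, and divide by the mean copies of two essential segments. Then test each batch in ordinary cells against a challenge multiplicity of 0.01, counting output plaques on ordinary cells too. Match your doses on that suppression.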